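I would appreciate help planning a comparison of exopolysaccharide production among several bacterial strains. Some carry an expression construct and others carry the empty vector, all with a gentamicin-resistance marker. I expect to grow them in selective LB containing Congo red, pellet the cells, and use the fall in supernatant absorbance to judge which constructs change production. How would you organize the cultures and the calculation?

Make one change first: use gentamicin for maintaining the strains only. In liquid LB it precipitates Congo red, and absorbance cannot separate dye that has fallen out of solution from dye held by polysaccharide. This is known from working with Pseudomonas aeruginosa assays rather than from controlled experiments, and you should assume it applies to your LB cultures.

Set up the test strains, the empty-vector strain and a bacteria-free reference in LB with 40 µg/mL dye and any inducer. Include a wild-type culture without dye. After incubation, homogenize, spin at 14,000 g for 5 minutes, and read OD490. With R as the reference, S as the sample and B as the dye-free culture, percent binding is 100 × (R − S + B) / R.

Plate the final cultures on selective and nonselective agar, because plasmid loss can hide a construct's effect. Should many cells lack the marker, a shorter incubation or an integrated construct is the first thing to try. Start by preparing gentamicin-free medium for every assay tube, controls included.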